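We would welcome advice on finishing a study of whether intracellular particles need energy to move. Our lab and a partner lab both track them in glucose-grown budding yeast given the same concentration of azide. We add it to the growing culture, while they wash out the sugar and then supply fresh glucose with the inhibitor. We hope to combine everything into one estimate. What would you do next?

Keep the datasets separate, because equal doses do not make these equal treatments. Your route can slow particles about twice as much as theirs, perhaps because the cytosol becomes more acidic. Few particle types have been checked, so divide one culture and try both routes together, with untreated and washed-then-refed controls at matching medium pH. Measure diffusion, ATP, cytosolic pH and cell size after 30 minutes. Then adopt one route in both labs. Their wash better mimics starvation's ATP and pH, but slowing under either route does not by itself prove ATP-driven motion.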